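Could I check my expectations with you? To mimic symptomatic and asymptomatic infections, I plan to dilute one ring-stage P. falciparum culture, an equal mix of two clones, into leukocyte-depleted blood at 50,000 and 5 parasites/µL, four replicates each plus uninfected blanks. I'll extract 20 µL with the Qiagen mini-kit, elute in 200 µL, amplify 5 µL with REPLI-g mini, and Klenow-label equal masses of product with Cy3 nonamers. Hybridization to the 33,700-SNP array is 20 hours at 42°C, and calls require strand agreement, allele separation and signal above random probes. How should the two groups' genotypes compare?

I'll count the genomes reaching amplification, taking one per ring. At 50,000 parasites/µL, 20 µL holds a million, and using 5 of the 200 µL eluate delivers 25,000. At 5 parasites/µL, it holds 100 and delivers only 2.5, or 1.25 per clone, even with perfect recovery.

Because extracted DNA is fragmented, I treat each locus as a separate draw. A given clone is then absent about 29% of the time. Roughly 51% of loci receive both clones, 41% only one and 8% neither, and extraction losses worsen this. Labelling equal masses cannot restore missing alleles, especially when roughly 60 fg of parasite template competes with residual human DNA and nonspecific amplification.

Could amplification errors matter as much? Phi29 proofreads, with roughly one error per million bases, so false alleles should be negligible across 33,700 SNPs. Uneven amplification should be modest from 25,000 copies, but from one or two it will further skew whichever alleles arrived. Your filters won't catch dropout, since a lone surviving allele gives clean separation on both strands.

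I therefore expect the groups to differ despite their identical source. High-density replicates should agree, showing mixed signals where the clones differ, or no-calls there if your separation rule rejects mixtures. Low-density replicates should show more failed loci and confident single-allele calls that vary between replicates, falsely suggesting simpler or distinct infections. For a fair comparison, extract roughly 1 mL of low-density blood and concentrate it so that hundreds of genomes enter amplification. Also dilute high-density DNA to 2.5 genomes per reaction as a dropout control.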